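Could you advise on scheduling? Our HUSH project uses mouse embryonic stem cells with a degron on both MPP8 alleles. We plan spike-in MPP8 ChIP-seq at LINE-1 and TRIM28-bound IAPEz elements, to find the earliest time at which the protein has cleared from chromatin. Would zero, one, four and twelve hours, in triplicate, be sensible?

Following a shared subunit usually makes me pause, because its signal sums every complex that contains it. After WDR82 loss, for example, MPP8 rises at TRIM28-bound elements while HUSH falls.

That misleads only when the signal is credited to one complex. You are asking when MPP8 itself has gone. Some of it may well be bound independently of HUSH, but any remaining molecule means incomplete clearance, whatever its partner.

Your schedule is a sensible start. Stagger the additions so that all time points in a replicate are harvested together, normalise to the spike-in, and take the first time at which MPP8 reaches background in all three replicates.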